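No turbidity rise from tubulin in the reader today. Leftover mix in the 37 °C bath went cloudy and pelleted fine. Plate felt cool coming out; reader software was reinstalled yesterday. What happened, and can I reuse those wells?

Most likely the reader wasn't heating, because the reinstall reset the temperature setting. Tubulin barely nucleates at room temperature, and your cloudy bath sample suggests the mix was fine. If you have any left, check that it clears on ice, since aggregates also pellet.

You can probably rescue the wells if it has only been an hour or two, but use them just as a test. Tubulin decays on standing, so the lag and rate won't be comparable with a fresh run. Discard them if they sat overnight.

Warm the plate to a verified 37 °C for 30 minutes and read it again:

- If absorbance rises, temperature was the problem. Turn heating on and save it in the protocol.
- If the wells turn cloudy but the trace stays flat, check that the method reads absorbance at 340 or 350 nm from the right wells.
- If they stay clear, the tubulin has probably gone off, or something added only to the wells is inhibiting it.

For the repeat, preheat the reader and empty plate for 30 minutes, and check a water-filled well with a probe. Keep fresh tubulin with 1 mM GTP on ice, load quickly without bubbles, and read every 30 to 60 seconds for an hour. Include a control of about 3 mg/mL tubulin with 10% glycerol.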